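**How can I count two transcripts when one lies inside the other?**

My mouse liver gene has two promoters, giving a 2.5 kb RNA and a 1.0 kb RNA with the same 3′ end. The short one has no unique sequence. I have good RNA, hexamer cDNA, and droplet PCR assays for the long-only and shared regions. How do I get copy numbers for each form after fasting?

**Best answer:** Run both assays together, so long molecules give double-positive droplets and short ones give shared-only droplets. But remake your cDNA first. Hexamers copy a long RNA in pieces, which separate and inflate your short count.

Take about 500 ng of DNase-treated RNA, ideally with an integrity number above 9. Reverse transcribe it in a tube with SuperScript IV and just one gene-specific primer, immediately downstream of the shared amplicon. This can keep regions connected across nearly 3 kb.

Dilute until fewer than 20% of droplets light up. Long copies per droplet are roughly −ln(1 − f), with f the double-positive fraction of all droplets. Subtract that from the Poisson-corrected shared total for short copies.

One-step chemistry with Poisson-corrected linkage suits two-region checks of purified synthetic RNA, approaching electrophoresis even near 9 kb. However, either route can fake fragmentation, and labs have unexplained differences in success. Check yours against a synthetic long transcript assessed by electrophoresis. Then knock down the long form in cultured cells and confirm that short counts hold steady.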